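**Totals with more than one source**

Bare carbon nanotubes can withstand oxygen at 400 °C. Coated with a polyamine, they probably begin burning along with it, so treating the lost weight as coating overstates the polymer, even with a bare-tube correction. Nitrogen analysis measures the polymer more specifically.

A living cell weighed in liquid can gain mass faster as division begins. This looks like accelerated biosynthesis, but the excess can come from swelling, possibly as ions enter. Blocking the swelling, while confirming that protein synthesis is unchanged, gives a better estimate.

In both, the instrument reports a sum and the experimenter reads it as a single term.

**Worked case**

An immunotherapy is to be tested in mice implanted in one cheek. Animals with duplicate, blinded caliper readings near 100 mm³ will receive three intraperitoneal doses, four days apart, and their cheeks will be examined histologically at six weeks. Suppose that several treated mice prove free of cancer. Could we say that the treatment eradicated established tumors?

The claim depends on an entry measurement that sums tumor and cheek muscle. Muscle enters the volume as tube carbon enters the weight loss, or swelling the cell's mass. Starting burden is therefore overstated, and an apparent cure may be an implant that never took. Unlike swelling, muscle cannot be switched off, so it must be accounted for anatomically.

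At this site, a caliper value near 100 mm³ can occur with almost no tumor, whatever the blinding or replication. To claim eradication, establish the baseline by imaging. Acquire CT at 0.2 mm voxels, register each head to its mirror image, and sum the excess tissue automatically. Find the detection floor in tumor-free mice, enroll above it, and randomize within blocks of imaged volume. Without scans, randomize on a fixed day and compare later burden, claiming neither fold-change nor the cure of established tumors.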